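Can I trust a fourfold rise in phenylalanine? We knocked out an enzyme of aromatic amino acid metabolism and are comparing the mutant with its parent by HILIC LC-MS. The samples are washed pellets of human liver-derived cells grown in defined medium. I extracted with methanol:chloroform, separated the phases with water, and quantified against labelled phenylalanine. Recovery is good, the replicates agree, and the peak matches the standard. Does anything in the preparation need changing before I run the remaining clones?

Keep your preparation as it is and run the remaining clones. A water partition with a labelled internal standard is appropriate for these samples.

There is a situation in which that workflow overstates phenylalanine. Plants with a deregulated shikimate pathway can build up arogenate, a precursor that becomes phenylalanine under even mildly acidic conditions. A labelled phenylalanine standard misses the gain because it only corrects for losses. Those samples need phase separation at pH 10, an alkaline final solvent, and chromatography that separates the two compounds.

Your cells are human, however. They have no shikimate pathway and take their phenylalanine from the medium, so there is no arogenate pool to convert, whichever enzyme you knocked out. Alkaline buffer would have nothing to protect.

Calculate concentrations from the ratio of unlabelled to labelled peak areas, confirm that they lie within your calibration range, and normalise to cell number or protein. Include an extraction blank and wash all pellets alike. With those ordinary controls in order, you can report the rise as real.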